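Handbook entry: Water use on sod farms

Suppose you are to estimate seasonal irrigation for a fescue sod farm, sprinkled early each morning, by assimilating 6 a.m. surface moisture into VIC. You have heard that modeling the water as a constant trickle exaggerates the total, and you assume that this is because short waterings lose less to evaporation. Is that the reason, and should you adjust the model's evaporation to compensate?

1. Plan for timing to matter. In VIC simulations of Nebraska cropland, morning pulses leave wetter soil, inflating constant-rate totals by about half despite excellent weekly correlation.
2. Leave evaporation alone. It is only a possible cause, and observing freshly watered ground could explain much of the effect.
3. Simulate equal water on both schedules, because sod is untested and labs report differing results. Divide the mean 6 a.m. moisture difference by the moisture change per millimeter, found by running another total.
4. Keep the trickle if that error is acceptable. Otherwise, give every ensemble member the farm's timer settings, which removes the mismatch.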